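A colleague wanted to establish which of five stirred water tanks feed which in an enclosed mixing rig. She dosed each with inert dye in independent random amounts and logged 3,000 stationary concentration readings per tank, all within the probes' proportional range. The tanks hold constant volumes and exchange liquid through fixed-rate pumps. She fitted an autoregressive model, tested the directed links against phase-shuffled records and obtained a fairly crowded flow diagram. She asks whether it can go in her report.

The pumps run at fixed rates between constant volumes, so each stream carries inert dye in direct proportion to its source concentration. The couplings are therefore linear, the probes preserve that linearity, and the dosing makes the system stochastic.

A crowded diagram would deserve suspicion if some couplings could be nonlinear, as with a second-order reaction or concentration-controlled pumping. Autoregressive measures can then produce widespread false links that survive phase shuffling, and a cross-check with a nonlinear measure such as partial mutual information on mixed embedding is warranted. This rig has no such mechanism. Her approach is appropriate, and she can finish with ordinary partial directed coherence.

1. Fit all five concentration series jointly, keeping the autoregressive order with the lowest Bayesian information criterion.

2. Convert the fitted matrices A_m to A(f) = I − Σ_m A_m exp(−2πifm/fs), where fs is the logging rate and I is the identity matrix.

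3. Evaluate |A_ij(f)|²/Σ_k|A_kj(f)|² for the influence of tank j on tank i. This is a normalised measure of influence, so it should not be labelled as a flow rate.

4. Create at least 100 surrogate datasets by randomising each channel's phases independently. Refit each one, and keep the links that exceed the surrogate threshold at her chosen significance level.

5. Draw the retained arrows, stating the model order, surrogate count and threshold.

Accounts of how well these measures perform differ between laboratories. She can confirm her error rate by simulating a known linear tank network about 100 times, with matching length and spectra, and checking that unconnected pairs are flagged at roughly the chosen level or less.

If her calculation followed these steps, the diagram can go in the report. Its density is no reason to reject it, since a mixing rig can simply have many pipes.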